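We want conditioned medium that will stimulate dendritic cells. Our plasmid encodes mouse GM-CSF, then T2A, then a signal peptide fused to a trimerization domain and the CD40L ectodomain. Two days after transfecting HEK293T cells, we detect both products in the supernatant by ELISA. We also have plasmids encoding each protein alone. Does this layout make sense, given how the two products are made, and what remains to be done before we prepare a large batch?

The usual approach puts the ligand last to keep its C-terminus native, and its flaw appears when that ligand is a type II membrane protein. Behind a secreted protein and 2A, such a ligand can almost vanish from the surface while secretion looks normal. To see whether that applies, follow the ribosome.

It first makes GM-CSF, whose signal peptide directs it into the endoplasmic reticulum. At T2A it skips a peptide bond, leaving about twenty residues on GM-CSF and starting the next product with proline.

Full-length CD40L would now have to insert through its signal anchor with its N-terminus in the cytosol. This is the step suspected of failing, although the mechanism is unproven. Your second product, however, is an ectodomain with its own signal peptide. It has no anchor to orient and no surface display to lose.

That leaves the extra residues to decide the order. The proline leaves with the cleaved signal peptide, and the longer remnant stays on GM-CSF, away from the ligand's receptor-binding domain. Your layout is therefore sensible, and you can proceed as usual.

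1. Confirm by sequencing that both proteins have signal peptides and share one frame, with a stop codon only at the end.
2. Transfect the construct alongside a mixture of the single plasmids, at equal total DNA mass, and include an empty-vector control.
3. Collect medium at about 48 hours and quantify both products by ELISA, which suits two soluble proteins.
4. Titrate the media on dendritic cells and measure an activation marker such as CD86.
5. If activity is low for the measured concentrations, immunoblot for uncleaved fusion protein.

If yield and activity meet your needs, prepare the large batch with the plasmid you have.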